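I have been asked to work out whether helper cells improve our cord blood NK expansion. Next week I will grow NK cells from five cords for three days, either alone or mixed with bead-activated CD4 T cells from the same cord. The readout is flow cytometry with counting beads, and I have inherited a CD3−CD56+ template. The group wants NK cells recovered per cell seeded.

That template assumes CD3 stays on T cells. During contact, NK cells can pick it up and also stain dimly for CD4. I could discard anything from a few percent to over a third of them, only in the mixed wells, and make the helpers look less useful than they are.

My most important job therefore comes before plating. I will label the NK cells with CFSE in both arms and keep T-only wells. At harvest I will disperse conjugates with EDTA and pipetting, gate live singlets tightly, and take dye-positive cells, allowing for division. CD56, NKp46 and CD16 will confirm their identity.

I will look at CD3 against CD4 last, keeping negative and dim events and rejecting those as bright as T cells in the same well. A boundary from NK-only wells would cut off real NK cells.

Yield comes from this inclusive gate throughout, and for each cord I will report 1 − (strict count/inclusive count). The evidence for transfer is thin and may not extend to cord blood, so that fraction will be my check.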